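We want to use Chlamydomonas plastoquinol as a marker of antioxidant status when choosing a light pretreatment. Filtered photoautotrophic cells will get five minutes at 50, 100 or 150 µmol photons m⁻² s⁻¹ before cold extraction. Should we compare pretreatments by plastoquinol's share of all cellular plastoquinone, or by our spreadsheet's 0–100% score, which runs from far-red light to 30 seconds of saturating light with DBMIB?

Consider how long each sample has to respond. Your score takes the outcome of a few intense seconds as the most a cell can do. But saturating a fast process says little about how much product can accumulate when a slower one keeps supplying fresh starting material.

In your cells, storage pools probably provide that supply by trading oxidized plastoquinone for plastoquinol. A score ending at 100% could make all three pretreatments look alike. You might choose the dimmest and miss the additional plastoquinol that you are looking for.

Use the share of the total. The short reference, with or without DBMIB, reaches only about one-half in Chlamydomonas, and five minutes of moderate light can carry the cells on to about two-thirds.

Run each extract twice, once untreated and once after full reduction with 5 mM NaBH₄, and divide the first plastoquinol signal by the second. Report that first, together with the references and light settings. For your purpose, record total plastoquinone per cell too. If you keep the spreadsheet score, remove its upper limit and present it as a secondary index.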